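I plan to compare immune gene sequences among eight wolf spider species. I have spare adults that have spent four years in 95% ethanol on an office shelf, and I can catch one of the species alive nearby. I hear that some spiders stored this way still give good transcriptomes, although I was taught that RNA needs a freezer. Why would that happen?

Cobweb and huntsman spiders stored like yours do yield roughly 90% of conserved arachnid (BUSCO) genes from good extracts, perhaps including fragments. Water loss may slow RNA decay, or survival may be uneven, with screening, amplification and homology searches compensating.

Wolf spiders need their own check. Keep vouchers, then sacrifice a few stored adults and a fresh one of the same species for whole-body TRIzol extraction. Screen by capillary electrophoresis and sequence amplified cDNA from good extracts. If complete BUSCOs and ortholog counts approach the control at equal depth, continue with your remaining spares.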